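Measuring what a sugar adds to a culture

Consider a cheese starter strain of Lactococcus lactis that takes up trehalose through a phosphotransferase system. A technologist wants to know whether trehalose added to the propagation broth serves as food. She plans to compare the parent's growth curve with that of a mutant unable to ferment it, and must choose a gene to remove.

Most people would delete the transporter, but feeding can survive that loss. E. coli PBIO729 grows on 1% sorbose without its transporter genes sorAM. Removing the reductase gene sorE ends growth on sorbose and also causes sorbose sensitivity.

Lactococcus could go either way, so compare parent and transporter mutant for about 72 hours in defined medium with trehalose, glucose or no sugar. Keep a mutant that shows no use. Otherwise, try deleting trehalose-6-phosphate phosphorylase, then retest and complement. Compare broth growth with and without trehalose, and report any inhibition alongside the lost nutrition.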